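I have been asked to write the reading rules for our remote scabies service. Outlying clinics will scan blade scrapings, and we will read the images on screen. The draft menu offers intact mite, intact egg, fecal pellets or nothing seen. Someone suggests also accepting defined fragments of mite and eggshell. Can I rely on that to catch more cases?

Without some place for pieces, a slide holding only pieces becomes "nothing seen", however closely I search. At the microscope, about a third of scrapings with scabies material have fragments but no intact mite or egg. Pellets rescue some, so a third is the ceiling on that loss. Our scans may give another share.

Scoring fragments is practical, but I can't promise extra true cases, since our readers might already click "mite" for a recognisable leg. I need to test it here.

I'll define mite fragments as mouthparts, legs, body pieces, bristles or spines, and shell fragments as halves, slivers or scraps. Slivers and scraps mimic artefacts and will get a second opinion. I'll save consecutive scans until we have 30 to 50 routine positives, then have a blinded colleague list every feature on all of them, negatives included.

If the negatives contain fragments that two readers accept, I'll add both categories and report positivity with and without them, listing treated patients apart. Otherwise the menu stays.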